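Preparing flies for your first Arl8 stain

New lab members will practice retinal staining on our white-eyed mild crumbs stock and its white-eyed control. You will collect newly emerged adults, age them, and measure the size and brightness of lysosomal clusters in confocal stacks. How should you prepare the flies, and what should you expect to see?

Mutant clusters can be larger and brighter than control clusters, without obvious rhabdomere loss, when you follow these steps.

1. Alternate 12 light hours with 12 completely dark hours. Uninterrupted darkness erases the difference, and uninterrupted bright light gives controls clusters too.
2. Provide 2,100–2,500 lux, since dimmer days may conceal the change. Other mutants need a pilot, as some degenerate below this range.
3. Age flies for five or ten days at 25°C on standard cornmeal food, which supplies the required carotenoids.
4. Dissect about six hours after lights-on. To exclude degeneration, verify that rhabdomeres are intact before scoring.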